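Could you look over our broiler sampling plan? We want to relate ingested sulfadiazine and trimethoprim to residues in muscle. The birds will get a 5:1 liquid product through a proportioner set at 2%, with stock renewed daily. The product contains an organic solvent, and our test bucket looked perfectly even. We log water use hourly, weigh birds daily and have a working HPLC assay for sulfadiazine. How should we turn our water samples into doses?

Add a trimethoprim assay first, and measure both drugs at the nipples. Poorly soluble trimethoprim can fall to a small fraction of target while the sulfonamide arrives well, so dividing by five could overstate its dose tenfold or more. Neither solvent nor an even appearance rules this out. Evidence across products is thin, and yours may lose less.

1. Your 2% setting requires stock at 50 times each drinking target. Test that stock in house water, at house temperature, for 24 hours.

2. During treatment, sample the stock and several nipples before renewal and about 1, 4, 8 and 12 hours afterwards.

3. Divide each result by its target. If both start low, the lines may still be filling. If one stays low, compare stock and nipples to locate the loss.

4. For each drug, add up mg/L × L/kg drunk over the day's intervals.

5. Look for deposits daily. Flush afterwards and continue sampling, since trimethoprim can linger for days and affect your residue timings.

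If recovery is poor, try weaker stock at a higher pump setting and reassay.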